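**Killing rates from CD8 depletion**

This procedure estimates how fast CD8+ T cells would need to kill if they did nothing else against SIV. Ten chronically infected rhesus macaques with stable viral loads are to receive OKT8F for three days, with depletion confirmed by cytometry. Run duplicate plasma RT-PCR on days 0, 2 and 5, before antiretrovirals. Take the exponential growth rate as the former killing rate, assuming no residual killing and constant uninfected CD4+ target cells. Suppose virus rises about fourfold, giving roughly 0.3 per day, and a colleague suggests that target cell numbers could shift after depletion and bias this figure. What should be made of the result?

At a stable viral load, production of infected cells balances their loss. Removing CD8 killing leaves a surplus, and a fourfold rise in five days gives ln(4)/5, or about 0.28 per day. Attributing all of this to killing is the stated premise of the calculation.

The colleague's mechanism is real, because depletion frees cytokines such as IL-15 and can stimulate CD4 proliferation. If infected cells turn over at roughly 1 per day, target cells would need to average about 30% above baseline throughout the window to explain the whole rise. With a gradual increase, that means about 60% by day 5. Proliferation takes several days to add many cells, however, and increased infection consumes some of them. An illustrative drift reaching 10 to 20% by day 5 would add roughly 0.05 to 0.1 per day. That would trim the estimate without changing its scale, and the concern would be much greater over two or three weeks.

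Some biases also run the other way. Depletion is neither instantaneous nor necessarily complete in tissues, and the delay between infection and virus production makes the observed growth somewhat slower than the killing rate removed. These limit precision, and there is no reason to expect them to cancel target expansion exactly.

The result can reasonably stand as a rough estimate: if CD8 cells acted only by killing, they would need to remove infected cells at about 0.3 per day, or around a third of typical turnover. Target cell changes are unlikely to overturn it over so short a window. Comparing the slopes for days 0 to 2 and 2 to 5, alongside CD4 counts from the planned cytometry, would flag a large late expansion. The figure does not show that killing is the actual mechanism, since release from noncytolytic suppression could produce the same rise.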